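In a simulated five-channel network driven by pink noise, making two couplings from one driver quadratic causes partial directed coherence (PDC) and the directed transfer function (DTF) to report many false links, despite testing against phase-shuffled surrogates. Assuming that these measures merely miss nonlinear links can therefore cost you the whole network, including its linear parts.

One possible, unconfirmed explanation is that the linear model uses other channels as proxies for nonlinear inputs. Alternatively, squaring may miscalibrate the significance test by making channels skewed and unequal in variance.

When coupling may be nonlinear, run partial mutual information on mixed embedding (PMIME). It takes more computation, but stays near the truth in this network and also does better on simulated chaotic systems. Use nearest-neighbour estimates and a maximum lag of 5 samples, extended if you expect longer delays. Count every nonzero score as a link.

Then compare with PDC, tested against 100 phase-shuffled surrogates at p < 0.05. A very dense PDC network that differs strongly from PMIME's may indicate nonlinearity, but this is not a validated diagnostic.

PMIME performs poorly when coupling is confined to frequency bands, and can add an indirect link in linear networks. On intracranial seizure EEG, where the true network is unknown, it can look implausible while PDC and DTF look plausible.

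Whether PDC's failure extends to weaker or differently placed nonlinearities, larger or denser networks, or other noise levels isn't established. Results also differ between labs, so check the effect for your own system.

Simulate about 100 runs of a network matching your data's channel count, length and spectra. Give one driver two quadratic links, as strong as is plausible, and include an all-linear control. Count false and missed links for PDC and PMIME. If PDC's false links stay rare in both versions, keep it for linear links. Otherwise, retry with standardised channels and iterative amplitude-adjusted surrogates, adopting these if false links become rare and true linear links survive. Failing that, use PMIME. This tests the problem and remedies, not the cause.

Keep PDC for stochastic, roughly Gaussian channels of similar variance whose coupling is known to be linear. That includes band-limited coupling, even when PMIME disagrees, although a low-frequency link can escape all these measures. Under the same conditions, DTF remains appropriate for finding the driver, and its indirect links appear by design. Choose PMIME when coupling may be nonlinear and is not band-limited. If coupling is both nonlinear and band-limited, or both PDC and PMIME fail your simulation, report the network as unresolved.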